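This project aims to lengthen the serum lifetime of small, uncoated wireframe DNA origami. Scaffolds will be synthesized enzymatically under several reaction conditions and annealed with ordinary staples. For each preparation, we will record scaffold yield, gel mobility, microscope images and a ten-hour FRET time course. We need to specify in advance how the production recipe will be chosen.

We will adopt 20% α-thio-dNTPs as the default, expecting 15–20% to approximately double ten-hour survival. Since that range is provisional, we will compare 0, 10, 15, 20 and 35% in one serum lot. Preparations showing more unfolded scaffold than the unmodified control will be rejected, without attempting rescue with extra staples. The remainder will be ranked by intact fraction, (E − E_digested)/(E_initial − E_digested), where E is FRET efficiency and DNase supplies the digested value. Yield will not guide selection, because amplification tolerates substitution levels of 35–50% that compromise folding.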